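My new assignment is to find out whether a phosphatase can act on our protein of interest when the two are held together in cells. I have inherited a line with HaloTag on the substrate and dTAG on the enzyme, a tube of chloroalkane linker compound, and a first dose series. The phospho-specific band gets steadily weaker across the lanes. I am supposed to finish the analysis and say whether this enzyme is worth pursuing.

A phospho-band reflects both how much protein is present and what fraction carries the phosphate. Chloroalkane bridges can lower the first without detectably changing the second, so these lanes cannot yet answer my question.

I need two numbers per dose. Abundance is the entire substrate smear over a loading control, and phosphorylation is the phospho-band over total substrate. A lambda phosphatase lane will show where the stripped protein runs.

I also need lines with inactive enzyme and with dTAG alone, adjusting transduction to match levels because the mutant may express poorly. I will believe a shift or falling ratio only if it takes both compound and active enzyme. If everything fades in all three lines, the compound is depleting my substrate.

Fading alone would not condemn the enzyme. TFEB-Halo fades without shifting under these bridges, yet the same phosphatase, PPP2CA, quickly dephosphorylates TFEB through non-covalent BDPIC. My fallback is therefore bromoTAG with dTAG, starting at 100 nM BDPIC for two hours. Halo reportedly suits some substrates, so I must test mine.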